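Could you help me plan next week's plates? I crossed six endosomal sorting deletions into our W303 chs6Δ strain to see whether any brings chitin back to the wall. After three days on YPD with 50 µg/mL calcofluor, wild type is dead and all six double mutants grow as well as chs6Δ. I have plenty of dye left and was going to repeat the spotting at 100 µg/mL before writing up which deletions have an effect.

Stay near 50 µg/mL and switch to buffered synthetic complete agar. YPD can conceal partial restoration at your present dose, while doubling it can inhibit sorting mutants that have gained no chitin.

For each liter, sterilize 900 mL containing 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar. Once it has cooled, add 100 mL sterile 0.7 M potassium phosphate, pH 7.0, and then the dye, which would precipitate without buffer. Make some plates without dye.

This advice rests on few mutants in YPH499, so test a small batch in W303. Use the lowest dose at which chs6Δ apl6Δ, a weak suppressor, falls behind chs6Δ while chs6Δ apl1Δ, the control for unrelated sensitivity, still grows. Include wild type and the strong suppressor chs6Δ apl2Δ.

Next, spot your six in tenfold steps and read them after two and three days at 30°C. Pursue any repeatable, dye-dependent defect, even one absent on YPD. Report restoration only when a direct chitin assay shows more than in chs6Δ.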